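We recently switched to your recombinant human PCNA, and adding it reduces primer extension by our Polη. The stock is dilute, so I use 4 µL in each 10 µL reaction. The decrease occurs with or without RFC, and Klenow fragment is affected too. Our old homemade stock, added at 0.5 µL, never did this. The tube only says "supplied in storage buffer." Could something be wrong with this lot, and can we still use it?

The likeliest cause is the storage buffer, and the lot is probably usable. It now makes up 40% of your reaction, compared with 5% before. Inhibition of Klenow, and without RFC, points to something general such as salt, glycerol or EDTA. For example, a stock containing 300 mM NaCl would add 120 mM.

To check, spin some stock through a rinsed 10 kDa concentrator. Compare Klenow reactions containing 4 µL of water, stock or protein-free filtrate, plus one with the same amount of buffer-exchanged PCNA. If the filtrate inhibits and the exchanged protein does not, the buffer is responsible.

In that case, use a spin desalting column to move the PCNA into 25 mM Tris pH 7.5, 50 mM NaCl, 1 mM DTT and 10% glycerol, then concentrate it until you need 1 µL or less. Remeasure the concentration and add matching buffer to your controls. You may also simply need less, as 20 to 50 nM trimer is usually enough with RFC.

If exchanged PCNA still inhibits, incubate it with your labeled DNA and magnesium to check for nuclease, and send us the gel and lot number to request a replacement. Use your homemade stock meanwhile. Please also request the full buffer composition for that lot, which we should have supplied with the tube.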